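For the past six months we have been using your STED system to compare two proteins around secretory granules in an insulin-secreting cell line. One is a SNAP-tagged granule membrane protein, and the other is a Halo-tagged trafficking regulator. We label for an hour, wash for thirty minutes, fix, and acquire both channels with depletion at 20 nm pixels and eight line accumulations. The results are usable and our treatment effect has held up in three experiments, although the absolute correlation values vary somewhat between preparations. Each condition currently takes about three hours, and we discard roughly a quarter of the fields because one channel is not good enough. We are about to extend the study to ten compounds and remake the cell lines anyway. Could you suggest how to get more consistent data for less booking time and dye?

Since you're remaking the lines, I'd put the effort into uniform expression and a brighter weak channel, which should cut both rejected fields and variation in correlation.

- Make stable lines sorted for a narrow, modest range of both tags, and check insulin secretion. Knock-ins are better if endogenous levels are bright enough.
- If the regulator is the failing channel, pilot it as a GFP fusion in confocal, with Halo and STED on the granule protein. Sparse STED dots make correlation low and variable, and this also saves one dye and one STED scan. Granules are close to the 250 nm confocal limit, though, so it suits measuring regulator per granule. Patterns around a single granule still need dual STED.
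- For dual STED, give the weaker protein Halo with JF646, JFX650 or SiR, since far-red dyes are often dimmer on SNAP. Use an orange substrate for SNAP. If the granule channel is the one failing, test swapped tags first.
- Titrate to the lowest saturating dose, trying 50 to 200 nM for Halo and 0.3 to 1 µM for SNAP. Use small chambers and single-use aliquots.
- If both channels are bright enough, try four accumulations and 25 to 30 nm pixels, which together cut scan time about threefold or more. Crop to granule-rich regions and queue positions chosen in confocal by a fixed brightness rule.

Correlation falls with photon count, so confirm that your existing treatment effect survives the new lines and faster settings before screening. Then include vehicle and that treatment in every preparation, and express each compound's effect against its own vehicle, with regulator intensity alongside. Keep the old lines frozen until this comparison is done, because your current method works.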